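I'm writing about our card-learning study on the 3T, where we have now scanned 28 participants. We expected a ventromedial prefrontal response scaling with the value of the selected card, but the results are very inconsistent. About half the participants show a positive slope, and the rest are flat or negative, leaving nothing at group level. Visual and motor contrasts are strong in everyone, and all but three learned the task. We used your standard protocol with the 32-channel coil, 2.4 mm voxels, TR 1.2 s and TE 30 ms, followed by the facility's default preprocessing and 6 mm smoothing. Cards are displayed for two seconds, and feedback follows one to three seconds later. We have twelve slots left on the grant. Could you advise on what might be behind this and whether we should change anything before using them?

My first suspicion is poor vmPFC signal, and I would hold the twelve slots until you have checked. At TE 30 ms, a standard protocol can lose signal above the sinuses while leaving visual and motor cortex excellent. Also, half positive slopes is just what a weak or absent effect produces, so I would not read these as two kinds of participant.

Overlay an independently defined vmPFC region on each person's mean EPI and analysis mask, calculate its temporal SNR, and confirm that preprocessing included distortion correction. If signal is present but displaced or masked out, reprocessing with fieldmaps, if acquired, or a more lenient mask may rescue it. True dropout cannot be recovered.

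If the signal is good, look next at the value estimates. Poorly constrained learning rates give noisy regressors, so use hierarchical or group-level parameters, standardise value within participants, and report results with and without the three non-learners. Try chosen minus unchosen value as one labelled alternative, with reaction time included.

The third candidate is timing. With feedback only one to three seconds later, card and outcome responses overlap, and prediction error is negatively related to expected value. Model both events, turn off serial orthogonalisation, and inspect variance inflation factors, treating values above about 5 as a warning. A useful quick check is wins versus losses at feedback. A clear vmPFC response there points towards the model or timing, while a response in striatum alone points towards signal quality.

If you find dropout, spend one slot comparing the current sequence with 2 mm slices tilted about 30 degrees from AC-PC, a TE near 25 ms and both phase-encoding directions, or with multi-echo. If overlap is the problem, jitter the delay over two to six seconds. However, eleven or twelve people on a new protocol would be a pilot rather than a rescue. If the checks are clean, keep everything unchanged, fix the analysis plan now, and finish at 40.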